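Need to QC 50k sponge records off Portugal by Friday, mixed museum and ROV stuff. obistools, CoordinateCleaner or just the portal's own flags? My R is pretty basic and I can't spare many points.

I'd start with the portal's flags and add a few obistools checks, marking suspect records instead of deleting them. That is manageable by Friday with basic R. Skip CoordinateCleaner's defaults, because its sea test flags marine points, and its outlier and capital tests can catch good deep-water and coastal records.

Save an untouched copy, then label each record as museum or ROV. Run check_fields() for missing essentials, check_onland() with a buffer of about 1,000 m, and check_depth() with a depthmargin of about 50 m. Set report = TRUE on the last two for a list of problems by row. Use match_taxa() on the unique names, unless they already carry WoRMS identifiers, and look at everything with plot_map_leaflet(), one dataset at a time if it's slow.

Don't delete on a depth flag alone, including the portal's. Sponges sit on the seabed, so small mismatches put them below it, and a check with no margin can flag about half of shelf records with a depth. Yours may behave differently, so try a random sample at a few margins. Count gross errors separately, such as records deeper than 500 m but positioned well up on the shelf.

Expect false depth alarms in the Nazaré and Setúbal canyons and on seamounts too, where gridded bathymetry smooths steep slopes. An ROV's measured depth is usually more trustworthy than the grid. Museum records more often have rounded positions, missing minus signs on longitude, or fathoms entered as metres, and many can be repaired from the locality or station details.

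Exclude only records whose positions are clearly wrong and unrecoverable, and confirmed duplicates. Don't deduplicate on species and coordinates alone, since separate ROV observations often share both. Keep genus-level identifications and morphotypes unless you need species, and keep records lacking dates or depths unless the analysis uses them. Review flags by dataset, largest first, as one correction often rescues hundreds of points.

If obistools won't install (it comes from GitHub, with remotes::install_github("iobis/obistools")), the portal flags, the WoRMS online taxon match and a map in QGIS will do most of the job. CoordinateCleaner is worth adding only if you have many museum records from GBIF, where cc_inst() and cc_cen() catch points placed at institutions or country centroids. Finally, run your main analysis with and without the doubtful records to see whether they matter.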